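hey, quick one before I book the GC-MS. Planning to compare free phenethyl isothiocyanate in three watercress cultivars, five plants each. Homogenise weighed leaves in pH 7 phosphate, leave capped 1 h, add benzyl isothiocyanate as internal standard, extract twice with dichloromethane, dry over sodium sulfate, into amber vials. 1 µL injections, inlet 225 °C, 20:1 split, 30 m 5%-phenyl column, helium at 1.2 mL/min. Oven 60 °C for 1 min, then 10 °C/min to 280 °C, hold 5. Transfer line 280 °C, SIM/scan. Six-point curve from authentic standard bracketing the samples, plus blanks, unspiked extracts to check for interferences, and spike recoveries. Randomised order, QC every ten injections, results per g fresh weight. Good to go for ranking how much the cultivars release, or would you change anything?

The first thing to size up is whether the split leaves you a sensible amount on the column. As a rough estimate, watercress releases a few hundred micrograms of phenethyl isothiocyanate per gram of leaf. One gram extracted into about 10 mL gives tens of nanograms per microlitre, so a 20:1 split delivers a nanogram or a few. That is comfortably above SIM detection limits and below column overload, with no need to risk losses by evaporating solvent.

Next comes the competition between formation and loss during the hour. Myrosinase in fresh homogenate should convert most of the gluconasturtiin within minutes to tens of minutes, and pH 7 favours the isothiocyanate, whose breakdown in water is much slower at room temperature. Leaf thiols can capture some product, but glutathione is roughly a few tenths of a micromole per gram, against a few micromoles of product. Cultivars might differ in protein binding or diversion to nitrile, which would matter if you were inferring glucosinolate content. You are ranking the free compound released, so those differences belong in the result.

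Extraction is unlikely to limit you, because both isothiocyanates strongly prefer dichloromethane, and your spike recoveries would expose losses into emulsions. Adding the benzyl standard after incubation spares it an hour of reacting with the homogenate, while the unspiked extracts will reveal any native benzyl isothiocyanate or overlapping peak.

Inlet breakdown is a real concern for sulforaphane, but your analyte lacks its fragile sulfinyl group and should tolerate 225 °C. Analyte and standard should separate by roughly a minute or more on that ramp. Each run takes 28 minutes plus cooling, so the whole sequence needs roughly a day, over which dry, capped extracts should hold up and the QCs will show any drift.

I am fairly confident that none of these risks would distort the ranking of free phenethyl isothiocyanate released under your conditions. Book the instrument and go ahead as planned.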